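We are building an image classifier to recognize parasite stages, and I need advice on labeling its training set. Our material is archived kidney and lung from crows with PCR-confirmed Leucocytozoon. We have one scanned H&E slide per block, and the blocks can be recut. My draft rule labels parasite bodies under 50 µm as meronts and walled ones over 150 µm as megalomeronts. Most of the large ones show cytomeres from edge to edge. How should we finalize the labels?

Find out what the walls are made of before labeling the large bodies. Ordinary meronts packed into a blood vessel can form a mass of 200 to 300 µm, complete with cytomeres and a thick pink border. Your rule would teach the classifier to call that one megalomeront.

1. Recut adjacent 2 µm sections for H&E, in situ hybridization and alpha-smooth muscle actin. Check deeper levels for a central body, the greatly enlarged host nucleus. Probes identify the parasite but cannot stage it. Use separate genus-specific ones in coinfections, since Haemoproteus megalomeronts have no central body.

2. Retrieve the actin slides in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Tune the dilution on normal vessels in the section. Look for labeled smooth muscle or pericytes in or just around each wall.

3. Search for an inner lining of flat to cuboidal host cells, erythrocytes within an intact wall, and branches or links to infected capillaries. These must corroborate the stain across sections, because capsule myofibroblasts can express actin and torn megalomeronts can admit blood. Ignore a negative endothelial marker unless normal vessels stain.

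4. Examine the contents for indistinct, grape-like meronts with their own cytomeres, often pale peripherally and dark centrally.

5. Assign "intravascular meront cluster" where actin and vascular anatomy agree, recording cluster diameter, occlusion and inflammation. Assign "megalomeront" where the parasite fills one enlarged cell with a central body. Mark everything else "large exo-erythrocytic structure, stage undetermined," and keep it out of both training classes.

These criteria come from very limited owl material, and their accuracy is unknown, including in crows. Follow several structures through consecutive sections to see whether your labels hold before you train on them.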